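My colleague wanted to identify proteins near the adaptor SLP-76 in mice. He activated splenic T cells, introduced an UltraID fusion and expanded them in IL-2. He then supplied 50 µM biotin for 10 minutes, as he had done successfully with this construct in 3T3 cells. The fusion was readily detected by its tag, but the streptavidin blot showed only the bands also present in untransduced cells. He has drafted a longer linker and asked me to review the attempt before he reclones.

Rebuilding the fusion is the usual response to an empty blot, but it overlooks that this construct already labels in a cell line and is expressed in the T cells. Suspect the labeling conditions first. In expanded primary human T cells, UltraID can need about tenfold more biotin and hours of exposure. The evidence is narrow and does not establish values for mouse cells, so he should titrate afresh.

I recommend testing 50 and 500 µM for both 2 and 16 hours at 37°C, treating 500 µM for 16 hours as the leading candidate. He should use an aqueous stock and retain normal biotin-containing medium, because starving T cells of biotin can stress them. Untransduced cells and an inert fusion belong alongside the bait, equally activated, each with and without added biotin. All need thorough washing before lysis.

He should adopt the mildest condition that gives clear, bait-specific labeling, provided viability, CD69 and cytokine output hold steady. The new linker can wait for that answer.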